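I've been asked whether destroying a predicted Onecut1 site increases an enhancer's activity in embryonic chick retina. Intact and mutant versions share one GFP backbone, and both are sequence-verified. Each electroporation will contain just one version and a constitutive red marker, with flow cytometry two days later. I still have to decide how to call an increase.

Stray cloning mutations would be the obvious worry, but sequencing has excluded them.

This resembles experiments in which a perturbation alters the cells themselves and lifts many readouts together. A Onecut1-Engrailed repressor fusion can do that, raising unrelated enhancers roughly 2- to 4-fold, possibly through increased differentiation. With that fusion, I would have to show that my candidate outran an unrelated enhancer.

But such a background requires an effector that differs between the groups, and my mixtures contain none. Onecut1 is left alone in both, and only the reporter's sequence changes.

I'll therefore compare the two directly, using about four retinas each in two independent experiments. I'll calculate the percentage of red cells expressing GFP, and accept a significant, repeatable increase as an effect of the mutation.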